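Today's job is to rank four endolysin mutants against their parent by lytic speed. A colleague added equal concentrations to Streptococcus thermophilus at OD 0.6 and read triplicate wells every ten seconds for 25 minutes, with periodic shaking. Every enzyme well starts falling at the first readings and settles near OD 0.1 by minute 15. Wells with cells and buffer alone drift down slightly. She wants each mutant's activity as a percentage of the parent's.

Even the slowest mutant has reached its bottom plateau by minute 15, with ten minutes of recording to spare. Short runs mislead when a weakened endolysin is still in its lag as the reader stops, so that an enzyme which would have lysed the cells an hour later looks dead. The sign would be a flat or unfinished trace. Here every decline starts immediately and ends on screen, so the ordinary slope comparison is right and the existing plate is enough.

First, I'll plot the raw wells and look for bubbles or sudden jumps that could masquerade as steep slopes.

Second, I'll find the steepest approximately straight stretch of each trace, which should be near the start, and fit a line through it. I'll use one rule for choosing that window in all wells and confirm that it contains several readings.

Third, I'll fit the buffer-only wells over the same interval and subtract their rate of decline from the enzyme well's rate. The drift is small, but it isn't the enzyme's doing.

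Fourth, I'll average the three corrected rates for each protein and calculate relative activity as 100 × (mutant rate)/(parent rate). The concentrations were equal, so I can compare them directly.

Finally, I'll send her the ranking with rates in OD units per minute, percentages, the spread among wells, and the dose and buffer used. Replicate wells show only technical variation, so I won't make much of mutants that differ by about that spread.

There is no upper plateau to support a sigmoidal fit, and I'll simply note that no lag was resolved. She asked about lytic speed, which these curves already capture. The 25-minute protocol can stay as it is for these proteins under these conditions.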